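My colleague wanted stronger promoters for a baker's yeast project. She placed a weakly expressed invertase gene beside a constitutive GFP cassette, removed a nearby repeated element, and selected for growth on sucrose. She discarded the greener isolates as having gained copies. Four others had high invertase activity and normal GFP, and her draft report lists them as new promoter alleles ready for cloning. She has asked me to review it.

Normal GFP does not establish one invertase copy. Duplications can form without the deleted repeat, and those omitting GFP keep their full benefit on sucrose. Her screen would retain exactly those isolates.

Before cloning, she should quantify the invertase gene by qPCR against a single-copy locus on another chromosome, using freshly selected cells and normalizing to the parent. If copies rise in step with activity, amplification suffices. Any promoter change found by sequencing should be rebuilt in the parent. The evidence for this trap is narrow and bacterial, so only her measurements will show its frequency here.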